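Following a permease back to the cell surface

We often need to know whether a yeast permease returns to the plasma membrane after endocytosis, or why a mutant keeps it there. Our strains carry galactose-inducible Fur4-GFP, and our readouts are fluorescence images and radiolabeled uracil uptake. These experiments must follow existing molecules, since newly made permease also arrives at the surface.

1. Limit synthesis by repressing the promoter with glucose for 20 minutes. Omit cycloheximide, which can make Fur4 recycling undetectable even in an ESCRT sorting mutant that normally recycles well.
2. Remove carbon for an hour to internalize Fur4, then restore glucose. Recovery of surface fluorescence and uptake over the next hour reports recycling.
3. Refeed a parallel sample with 0.1 mg/ml cycloheximide present, because the block needs confirming in your system.
4. To explain retention, trigger endocytosis with uracil or cycloheximide. Lagging behind wild type only with uracil suggests increased recycling. Lagging with cycloheximide suggests slow internalization.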